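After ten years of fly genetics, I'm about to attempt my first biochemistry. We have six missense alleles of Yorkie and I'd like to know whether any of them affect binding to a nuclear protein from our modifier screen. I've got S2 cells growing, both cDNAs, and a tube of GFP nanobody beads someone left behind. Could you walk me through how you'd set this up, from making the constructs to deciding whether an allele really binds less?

I'd put GFP on Yorkie, pull it down from S2 cells, and blot for the tagged partner. Get wild type working before touching the alleles.

1. Clone N-terminally GFP-tagged Yorkie and V5- or HA-tagged partner into an actin promoter vector such as pAc5.1. Make the alleles by site-directed mutagenesis, plus S168A, which removes the main inhibitory phosphorylation site (check your isoform's numbering). Sequence the whole plasmids.

2. Pilot wild type against GFP alone, each with partner, which also tests your inherited beads. Transfect two wells of a six-well plate per sample, with about 2 million cells and 0.4 µg total DNA per well using Effectene. Harvest after three days.

3. Lyse for 30 minutes on ice in 200 µl of 50 mM Tris pH 7.5, 150 mM NaCl, 0.5% NP-40, 2 mM magnesium chloride, Benzonase, and protease and phosphatase inhibitors. Spin at full speed for ten minutes. If the partner stays in the pellet, extract with 300 mM salt and dilute back to 150.

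4. Bring to 500 µl, save 5% as input, and rotate the rest with 20 µl bead slurry for an hour at 4°C. Wash four times, then boil in sample buffer.

5. Blot inputs and eluates for both tags, ideally with fluorescent detection. The partner should come down with Yorkie and barely at all with GFP. If it doesn't, try swapping tags or using an S168A background, since Yorkie is largely cytoplasmic and this increases its nuclear pool.

6. Run all six alleles beside both controls in three independent transfections, adjusting DNA until inputs match. Using unsaturated bands, divide eluted partner by eluted Yorkie and compare with that day's wild type.

I'd believe an allele that consistently gives half the wild-type ratio or less with comparable inputs. Smaller effects need more repeats. For any hit, check that it still binds Scalloped, which argues against general misfolding, and look at the GFP, because nuclear exclusion can masquerade as weaker binding.

An allele could also reduce binding indirectly by raising S168 phosphorylation, so remake each hit with S168A and compare it with S168A alone. If you can get the antibody, blot the eluates for phospho-S168 too. More phosphorylation per Yorkie, with binding restored in the double mutant, points to altered regulation. Loss on both backgrounds is consistent with a damaged contact.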